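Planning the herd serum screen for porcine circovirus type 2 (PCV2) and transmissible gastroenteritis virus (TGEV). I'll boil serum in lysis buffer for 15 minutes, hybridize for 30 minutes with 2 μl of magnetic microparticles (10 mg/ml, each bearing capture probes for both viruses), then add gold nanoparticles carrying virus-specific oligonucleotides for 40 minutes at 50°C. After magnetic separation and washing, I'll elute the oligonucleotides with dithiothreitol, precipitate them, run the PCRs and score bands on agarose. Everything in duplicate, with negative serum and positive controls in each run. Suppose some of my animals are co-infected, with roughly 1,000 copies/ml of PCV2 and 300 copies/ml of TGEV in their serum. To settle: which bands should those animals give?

Let's follow the targets to the gel. Each viral sequence bridges a magnetic bead to a gold particle carrying many virus-specific tags. We amplify those DNA tags, so TGEV needs no reverse transcription even though its genome is RNA.

Could sharing the beads between two probes cost us capture? We have 20 µg of beads, which at ordinary loadings carry very roughly 10^11 to 10^12 probes. Even a whole millilitre of serum supplies only 1,300 targets, so the viruses cannot compete for sites. Halving each probe's density might slow capture, perhaps twofold at worst, but obstruction would require substantial pairing between the probes, which is unlikely for unrelated sequences and would weaken the positive controls too.

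Then we should ask whether enough TGEV survives. If we use 100 µl of serum, we start with about 30 copies, against 100 of PCV2. Boiling will nick RNA, but we only need the stretch spanning the two probe sites intact, and a denaturing lysis buffer restrains RNases. Recovering even a fifth leaves about six complexes, each releasing roughly tens to hundreds of tags, which is ample for PCR. We would expect dropouts mainly if we used only a few microlitres of serum or lost nearly everything.

So the co-infected animals should give both the PCV2 band and the TGEV band, each at the size of its tag amplicon, with neither in the negative serum. The TGEV band may be fainter, but we should score presence or absence, since endpoint brightness won't reliably track viral load.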